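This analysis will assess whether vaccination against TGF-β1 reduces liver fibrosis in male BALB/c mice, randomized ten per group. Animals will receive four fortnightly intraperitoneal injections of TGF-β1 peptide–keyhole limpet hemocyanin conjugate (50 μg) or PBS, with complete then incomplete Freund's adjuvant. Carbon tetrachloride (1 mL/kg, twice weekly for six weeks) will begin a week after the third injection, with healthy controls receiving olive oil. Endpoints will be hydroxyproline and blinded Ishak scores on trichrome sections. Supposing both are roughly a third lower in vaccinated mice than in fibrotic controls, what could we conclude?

The main thing to weigh is what else differs between the groups. Freund's adjuvant causes substantial peritoneal inflammation, which can lower the CYP2E1 activity needed to activate carbon tetrachloride and might affect its absorption. That could mimic protection if only vaccinated mice received it. As I read your design, though, the fibrotic controls get the same adjuvant with PBS, so these effects should largely cancel.

The carrier is not matched. A strong response to keyhole limpet hemocyanin could shift cytokines, for example towards antifibrotic interferon-γ. To explain your result, it would have to remove a third of the fibrosis over six weeks of repeated injury, beyond anything the mycobacterial adjuvant already does. That seems much less likely than neutralization of TGF-β1, a central driver of stellate cell activation and collagen synthesis. It limits how firmly you can assign the mechanism, but leaves the effect of the conjugate intact.

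Timing sets the scope of the claim. Three injections precede the first carbon tetrachloride dose, so antibodies should already be present as injury begins. You are therefore testing prevention, and the benefit could include less initial injury as well as less scarring in response to it.

Provided the healthy controls confirm that fibrosis developed and the confidence intervals exclude no effect, you could conclude that prophylactic vaccination with this conjugate attenuates carbon tetrachloride liver fibrosis in male BALB/c mice. Agreement between a chemical collagen measure and blinded histology makes that persuasive, although Ishak stages are ordinal, so keep the "one third" figure for hydroxyproline. TGF-β1 neutralization is the likeliest explanation, and neutralizing serum activity, reduced hepatic phospho-Smad2/3 and a carrier-only group would let you state it firmly. Reversal of established fibrosis would need a separate experiment.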